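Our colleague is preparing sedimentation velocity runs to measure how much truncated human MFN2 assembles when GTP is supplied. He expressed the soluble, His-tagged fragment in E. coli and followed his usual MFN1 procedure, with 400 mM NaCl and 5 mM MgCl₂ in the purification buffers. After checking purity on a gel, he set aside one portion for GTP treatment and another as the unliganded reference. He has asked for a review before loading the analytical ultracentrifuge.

Repurify the protein with magnesium left out and NaCl raised to 1 M, starting at lysis. Buffers that suit MFN1 leave MFN2 loaded with nucleotide from the bacteria and largely dimerized. MFN2 lets go of GDP roughly ten times more slowly, and its dimer outlasts hydrolysis. His reference would thus sediment much like his treated sample, making GTP appear to do little.

The replacement batch should be made at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol in everything before the sizing column. Break the cells in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. Load Ni-NTA, wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and elute in the same solution at 300 mM imidazole. Dialyze overnight into 20 mM HEPES and 800 mM NaCl, cutting the tag at the same time if possible. After cleavage, take out the protease, return the sample to Ni-NTA in dialysis buffer, and collect it with wash buffer. Magnesium first appears at gel filtration, in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT. He should keep both the salt and magnesium changes, since they have not been tested separately.

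I would require two checks before the run. Gel filtration with light scattering should give about 50 kDa, and ion-pair reversed-phase HPLC of a denatured sample should reveal no GDP or GTP at 254 nm. Sedimentation cannot replace the second check, because a monomer can still hold GDP.

He can then incubate 50 µM protein with 500 µM ligand for two hours at room temperature. GTP or GDP·BeF₃⁻ should produce dimers, while GDP should leave monomers. GMPPNP and GTPγS also leave monomers, so neither can serve as his positive control.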